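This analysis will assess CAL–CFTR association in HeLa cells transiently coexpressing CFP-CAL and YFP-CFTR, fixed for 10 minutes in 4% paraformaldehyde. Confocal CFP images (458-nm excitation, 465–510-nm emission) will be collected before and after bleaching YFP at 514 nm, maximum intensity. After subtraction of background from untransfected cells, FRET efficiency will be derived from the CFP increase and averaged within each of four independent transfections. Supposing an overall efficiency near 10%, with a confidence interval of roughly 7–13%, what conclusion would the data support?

An efficiency of 10% means that CFP brightens by about 11% after bleaching, so any competing explanation must supply that much signal.

Intense 514-nm light can convert some YFP into a cyan-emitting product, which untransfected background cannot correct. However, the yield is generally small, and the product is excited better near 405 nm than at 458 nm. Explaining the whole increase would probably require a large excess of YFP, whereas CFTR usually accumulates poorly compared with a soluble protein such as CAL. Incidental CFP bleaching and loss of YFP emission leaking into the cyan channel both lower the estimate.

Chance proximity also needs sizing. With a Förster radius near 5 nm, 10% transfer requires very roughly a thousand acceptors per square micrometre of membrane, with donors held close to that plane. This is possible in bright aggregates or crowded Golgi membranes, but unlikely as an average for moderately expressing cells. Paraformaldehyde can dim the fluorophores and alter their orientation, affecting the exact value, but brief fixation is unlikely to create such crowding.

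The data would therefore support FRET between the tags, placing a fraction of CAL within about 10 nm of CFTR, consistent with association in these overexpressing cells. They would not establish direct contact, affinity or the fraction bound. Identically bleached CFP-only and YFP-only cells would quantify the probably small optical contribution, and CFTR lacking its C-terminal PDZ-binding motif would test whether the association is specific to that site.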